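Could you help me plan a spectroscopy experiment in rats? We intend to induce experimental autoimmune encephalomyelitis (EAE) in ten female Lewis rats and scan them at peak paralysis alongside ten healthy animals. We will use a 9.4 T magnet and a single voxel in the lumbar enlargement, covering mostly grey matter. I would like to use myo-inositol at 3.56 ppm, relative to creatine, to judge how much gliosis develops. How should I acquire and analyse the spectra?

Put glycine in your basis set alongside myo-inositol from the start. Its singlet overlaps the myo-inositol multiplet, so a fit that omits it can count it as myo-inositol.

In mouse lumbar cord at your field strength, glycine is abundant, and its fitted level climbs by roughly a third at peak EAE. Myo-inositol becomes unfittable in most of the sick mice. The extra signal is probably glycine, though some could be misassigned myo-inositol. Whether rats behave this way is an open question, so let your own spectra settle what you report.

1. Acquire at an echo time of 14 ms, where both compounds can be fitted in healthy mouse cord, and confirm this in your first healthy rats. An extra scan at 30 ms can support a glycine assignment, but it cannot exclude a rise in myo-inositol, which fits poorly there.
2. Fit from 0.2 to 4.2 ppm and reject estimates with a fit standard deviation above 15%. These are serviceable starting values with no proven edge over others.
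3. Count the rejections in each group. A handful of surviving myo-inositol values cannot show that it is unchanged.
4. Fit both groups with and without glycine, and compare the residuals around 3.56 ppm.
5. Inspect the correlation between the two estimates. A strong negative value means that the fit is trading one for the other, even if the residual is flat.
6. Do not take a steady 4.06 ppm signal as proof of steady myo-inositol. It is weak and sits beside lactate, which seems to increase in mouse EAE.

If adding glycine improves the fit and its estimates are reliable and separable in both groups, describe an increase in them as probably glycine. Otherwise, report glycine plus myo-inositol. Assay the tissue if you need each amount, and answer your gliosis question by staining the cords.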